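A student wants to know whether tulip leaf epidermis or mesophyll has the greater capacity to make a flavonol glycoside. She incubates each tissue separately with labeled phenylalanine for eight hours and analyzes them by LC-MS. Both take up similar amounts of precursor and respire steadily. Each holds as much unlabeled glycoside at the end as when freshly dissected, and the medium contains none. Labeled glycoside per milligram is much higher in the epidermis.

Labeled product accumulates as synthesis plus import minus loss. Separation makes import zero, so measured product equals synthesis minus loss. When isolated tissue loses its pool, as lupin epidermis does with alkaloids, synthesis is hidden, and one must feed whole leaves and peel at harvest.

Here the unlabeled pools are unchanged, so loss is negligible and measured product approximates synthesis. The student can therefore compare her incubations directly, dividing labeled glycoside per milligram by eight hours. With precursor uptake similar, the epidermis has the greater capacity under these conditions.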